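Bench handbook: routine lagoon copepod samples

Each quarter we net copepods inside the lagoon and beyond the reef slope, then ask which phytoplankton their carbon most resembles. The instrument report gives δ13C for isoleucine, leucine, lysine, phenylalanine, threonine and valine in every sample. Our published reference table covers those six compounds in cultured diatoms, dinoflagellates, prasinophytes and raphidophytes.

Copepods inherit essential amino acids from food with little isotopic change, so they carry algal patterns.

1. Confirm that the panels match, because diatoms and prasinophytes can overlap when isoleucine is missing. Ours includes all six, so proceed normally.
2. Subtract each sample's six-compound mean to remove baseline differences, then drop one redundant column.
3. Fit and cross-validate a linear discriminant model on the cultures, then classify the copepods.
4. Check distances from the clusters and report resemblance, because the model labels every sample regardless of fit.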